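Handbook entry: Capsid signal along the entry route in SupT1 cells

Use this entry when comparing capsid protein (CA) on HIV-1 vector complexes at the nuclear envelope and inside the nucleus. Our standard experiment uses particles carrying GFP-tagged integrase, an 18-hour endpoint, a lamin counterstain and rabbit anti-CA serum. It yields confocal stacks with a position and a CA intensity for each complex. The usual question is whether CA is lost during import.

A quick stain would report false CA loss, because CPSF6 shields nuclear capsids even from polyclonal serum.

1. At 16 hours, give live cells 15 µM PF74 for 2 hours at 37°C to displace CPSF6. Include a DMSO control. Shorten the pulse if testing permits.
2. Settle cells on coated glass, keeping the drug present to limit rebinding. Fix for 15 minutes in 4% formaldehyde and wash.
3. Apply ice-cold methanol for 10 minutes, then wash, block and stain. SupT1 and primary CD4+ T cells need both treatments, although either suffices in HeLa-derived cells.
4. Pilot the treatments singly, together and omitted for every cell type, including macrophages, because requirements differ. Confirm that GFP survives.
5. Segment GFP spots in 3D to include CA-negative complexes. Compare nuclear counts with DMSO, since reports conflict on PF74-induced spot loss.
6. Normalize to glass-bound virions in the identically stained DMSO sample. Expect about 0.5 at the envelope. Clustered nuclear capsids can exceed 1.
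7. Measure location, integrity and DNA exposure without PF74, which can shift complexes out of speckles and open capsids.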